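Feeding trials for insect larvae are meant to identify the most nutritious diet. However, each bulk, moist feed heats up on its own timetable. One may overheat midway and still match the others on the final day, so a harvest temperature wrongly reassures the grower that only nutrition differed.

Manganese MRI is meant to reveal where a brain region sends its fibres. After a tiny injection into mouse cortex, even remote targets can light up within hours and dim by morning, probably as removal overtakes supply. Scanning only the next day undersells those connections.

In both, the system carries on changing until the informative contrast has shrunk.

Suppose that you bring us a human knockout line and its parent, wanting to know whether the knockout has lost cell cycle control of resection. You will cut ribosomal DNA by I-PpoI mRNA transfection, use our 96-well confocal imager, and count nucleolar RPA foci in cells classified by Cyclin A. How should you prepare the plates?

You too depend on a contrast within a response that is still unfolding. Transfection starts the clock, as the injection does, and fixation is your scan. Your contrast disappears more as the feeds' does, with the laggard closing the gap, so brighter staining or a more sensitive camera won't restore it. Once parental G1 cells turn positive, both lines can look unregulated, and a real defect may be missed.

Expect resection to be largely limited to S/G2 during the first 2 hours, with G1 contributing from about 4. Persistent breaks from ongoing cleavage may explain this, though that is untested, and the window varies between lines.

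Please bring plates fixed at 0, 1, 2, 4 and 6 hours, each carrying both lines and inactive nuclease wells. If you can manage only one, make it 2 hours. Include γH2AX so that we can verify comparable cutting. We will count foci within and around nucleoli, compare the lines at 1 to 2 hours, and analyse late G1 signal on its own.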